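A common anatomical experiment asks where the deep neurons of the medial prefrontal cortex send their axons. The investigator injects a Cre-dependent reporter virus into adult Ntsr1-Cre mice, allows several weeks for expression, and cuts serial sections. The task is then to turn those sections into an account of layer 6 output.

Confirm the founder line, counterstain the layers with calbindin, Ctip2 and FoxP2, and image both nucleus accumbens and thalamus. The line's layer 6 identity in primary cortex may not carry over, and laboratories report different prefrontal patterns. In GN220, labeling can be restricted to sparse layer 5a neurons with dense accumbens projections. In a line listed as GN209, it can be mainly layer 6 corticothalamic, with scattered layer 5 cells. Founder line remains an untested explanation, so establish the pattern in your own animals before naming the population.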